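A protein's functions share machinery, so disturbing one often disturbs another. Take the energy sensor AMPK, made in bacteria. Replace one cysteine and you also lose a phosphate that steadies its drug pocket, possibly because oxidation of that cysteine drives self-phosphorylation. A working enzyme can then seem deaf to drugs.

Or take Rev, a horse virus protein that carries RNA out of the nucleus. A mutation meant to stop its copies clustering also disrupts its nuclear localization, so clustering looks more essential than it is. Each time, the protein's state has changed unnoticed.

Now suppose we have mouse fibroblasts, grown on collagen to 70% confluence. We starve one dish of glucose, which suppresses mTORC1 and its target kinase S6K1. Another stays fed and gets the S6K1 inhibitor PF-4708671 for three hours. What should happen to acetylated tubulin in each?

We are counting on a tool to alter activity alone. But, as with AMPK, a phosphate changes too, and, as with Rev, location may follow. Miss that, and you will pin any loss on catalysis.

You couldn't deduce the direction, so I'll tell you. Stress lowers both S6K1 activity and its Thr389 phosphorylation, and generally raises acetylation. The drug blocks activity while raising that phosphorylation. In PC3 prostate cancer cells it lowers acetylation, possibly by draining a dephosphorylated, cytoplasmic pool with a non-catalytic job. For our fibroblasts, then, opposite responses are a suspicion. Test it against vehicle controls, blotting phospho-Thr389, phospho-S6 and acetylated tubulin, each beside its total protein.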